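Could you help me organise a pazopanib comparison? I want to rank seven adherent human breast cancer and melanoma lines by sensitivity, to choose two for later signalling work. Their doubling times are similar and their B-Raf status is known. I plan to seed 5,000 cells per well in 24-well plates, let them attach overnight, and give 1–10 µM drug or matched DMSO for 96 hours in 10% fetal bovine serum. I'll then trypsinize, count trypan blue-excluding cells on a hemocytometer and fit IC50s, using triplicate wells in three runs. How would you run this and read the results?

My first question is whether counting dye-excluding cells could distort the ranking. The count falls with both arrest and death, which is what I want from a growth inhibition assay, and it avoids the effects of cell size and metabolism on indirect readouts. Misclassified dying cells would have to be numerous, and differ markedly between lines, to matter. That seems unlikely after 96 hours, and similar doubling times remove the main growth-rate bias.

Next I wonder about exposure. Pazopanib binds serum protein strongly and dissolves poorly, but the same serum lot should shift potency similarly across lines. I would report nominal concentrations and check the top dose for crystals.

Are there enough cells? Three or four doublings give roughly 40,000–80,000 per control well, which should avoid confluence but is sparse on a hemocytometer. Resuspending in about 100 µL and counting extra squares handles that.

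I would run it as planned, using 0, 1, 2, 4, 6, 8 and 10 µM at constant DMSO of about 0.1%, confirming complete detachment and taking a count at dosing. I would fit each run as a percentage of its own vehicle control, reporting lines that never reach half inhibition as above 10 µM. Counts below the starting number indicate net cell loss. The ranking should reflect real sensitivity, so I would choose a consistently sensitive line and a consistently resistant one, ideally of the same tumour type, treating any association with B-Raf status as a hypothesis for the signalling work.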